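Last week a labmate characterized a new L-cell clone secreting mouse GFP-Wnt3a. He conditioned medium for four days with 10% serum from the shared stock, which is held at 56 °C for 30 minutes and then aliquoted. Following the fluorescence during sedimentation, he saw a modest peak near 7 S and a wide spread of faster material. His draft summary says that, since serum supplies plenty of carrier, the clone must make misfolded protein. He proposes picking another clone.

He should keep the clone and examine the shared stock. Warming serum to 56 °C reduces its capacity to form the 7 S Wnt3a–afamin complex, apparently by damaging afamin. A perfectly good clone would give this pattern, and a replacement would probably repeat it.

The useful experiment starts from an unheated bottle. He should leave one portion alone, heat a second, and heat a third before adding purified afamin, then grow the clone in each. The media should be spun unconcentrated and free of detergent at 42,000 rpm and 20 °C. For each, he should express the 7 S region and the faster region as fractions of total area. If heating is responsible, the first and third portions will give more 7 S material, although around half the signal will ordinarily stay large.

The claim of misfolding also needs evidence, because large Wnt3a assemblies seem to retain activity. He can measure reporter response per unit of background-subtracted GFP fluorescence and co-culture with cells secreting the Frizzled8 cysteine-rich domain. Normal assemblies shift toward 6.0 S, whereas inactive, disulfide-linked oligomers dissociate poorly.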